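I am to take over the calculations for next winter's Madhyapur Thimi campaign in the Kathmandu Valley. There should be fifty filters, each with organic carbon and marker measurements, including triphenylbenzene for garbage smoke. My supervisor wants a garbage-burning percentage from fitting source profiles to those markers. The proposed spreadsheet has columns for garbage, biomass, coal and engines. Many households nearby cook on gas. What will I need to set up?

I need to add gas and run every filter both with and without it, with everything else frozen. It is tempting to ignore something worth a percent or two of organic carbon. But in this valley's winter mass balance models, leaving it out makes the garbage contribution roughly one and a half times as large, even with triphenylbenzene fitted.

I wouldn't catch that from the fit statistics, which stay almost the same. My spreadsheet therefore needs each source's contribution from both runs, next to its uncertainty. I also mustn't favor the version without gas just because it leaves less carbon unexplained.

Garbage and coal probably absorb markers that gas would otherwise explain, although the gas profile could be standing in for another missing source. I won't claim that its carbon all comes from stoves.

Next I'll change the garbage and biomass profiles one at a time to get a range. I'll give my supervisor that range and the base result with gas, plus the result without gas if they disagree beyond model uncertainty.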